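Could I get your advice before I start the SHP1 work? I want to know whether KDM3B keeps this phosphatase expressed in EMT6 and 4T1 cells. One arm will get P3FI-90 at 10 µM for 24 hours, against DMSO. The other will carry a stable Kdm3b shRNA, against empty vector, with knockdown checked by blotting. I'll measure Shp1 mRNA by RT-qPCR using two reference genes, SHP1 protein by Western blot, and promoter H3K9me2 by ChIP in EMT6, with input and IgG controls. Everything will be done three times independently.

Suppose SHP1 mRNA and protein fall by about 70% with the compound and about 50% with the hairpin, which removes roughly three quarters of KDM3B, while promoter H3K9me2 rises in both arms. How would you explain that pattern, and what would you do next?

Let's imagine we credit KDM3B and turn out to be wrong. What could our controls have missed? At 10 µM, P3FI-90 might also inhibit KDM3A or KDM4 enzymes, and neither DMSO nor the H3K9me2 ChIP would tell us which demethylase mattered. But the hairpin lowers SHP1 and raises the same mark without any compound, so related enzymes can't readily explain the whole pattern.

Could the hairpin mislead us too? Empty vector doesn't control for its off-targets, but we would need two unrelated artefacts to converge on the same transcript and promoter mark. That is unlikely. Nor does 70% versus 50% require another target. If removing three quarters of KDM3B costs half the SHP1, rough proportional scaling gives about 67% for complete loss.

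So we would conclude that KDM3B helps maintain SHP1 expression in both lines, most likely by removing repressive H3K9me2 from its promoter, with the chromatin evidence coming from EMT6. Next, we would rescue the knockdown with hairpin-resistant wild-type or catalytically dead KDM3B, expecting only the wild type to restore SHP1, and use KDM3B ChIP to test whether it acts directly at the promoter.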